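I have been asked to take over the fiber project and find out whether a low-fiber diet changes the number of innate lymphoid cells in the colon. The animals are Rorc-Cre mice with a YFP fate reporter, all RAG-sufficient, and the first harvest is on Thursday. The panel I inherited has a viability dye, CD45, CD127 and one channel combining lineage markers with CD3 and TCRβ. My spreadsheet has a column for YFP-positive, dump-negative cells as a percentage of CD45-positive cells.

Above all, I need to add CD5 and remove the cells that express it before anything goes into that column. YFP will also label αβ T cells, and they so outnumber ILCs that a few with downregulated CD3 and TCRβ could swamp my gate. They might account for about 40–80% of it, so an apparent diet effect could really be a change in T cells. CD127 is on both populations, whereas high CD5 will give the T cells away.

I will find CD5 a free channel, since dim cells are hard to resolve in the dump. On Thursday I also need a tube with everything except CD5. That tube and each sample's ordinary T cells will fix my threshold.

For every colon, I will note the CD5-positive fraction of the old gate, f, and enter the old percentage times (1 − f). I cannot borrow a value, because the evidence is slim and my diets may differ. The CD5 plots will go alongside the final graph.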